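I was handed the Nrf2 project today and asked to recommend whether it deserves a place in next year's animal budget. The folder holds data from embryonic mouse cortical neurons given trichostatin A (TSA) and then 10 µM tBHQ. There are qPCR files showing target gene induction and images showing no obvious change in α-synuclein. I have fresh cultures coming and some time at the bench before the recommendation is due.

Most people would start by putting the qPCR beside the images and recommending that we stop. But tBHQ can produce exactly this pattern even when Nrf2 is capable of lowering α-synuclein. Neurons have poor antioxidant defences, and around 10 µM it begins inducing Jun independently of Nrf2 and killing cells. That stress might erase the benefit. The mechanism isn't established, and I can't exclude a small tBHQ effect, but I can't base a budget on this folder.

My main job is therefore to find an activator that works without hurting the neurons. I'll plate astrocytes and astrocyte-free neurons separately, then give each 8 hours of CDDO-TFEA at 5, 50 and 250 nM or tBHQ at 1, 10 and 50 µM. I need astrocytes for Srxn1 qPCR because neurons keep Nrf2 repressed. The neurons will give me Jun, with sister wells for survival at 24–48 hours.

I must compare at equal Srxn1 induction, or a weak dose could look attractive merely by doing nothing. I expect 250 nM CDDO-TFEA to match 50 µM tBHQ without Jun induction or death. It's an electrophile too, so I'll check.

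Then I'll apply 1 µM TSA for 8 hours and the winner for 24. TSA should raise Nrf2 mRNA, and the pair should induce Hmox1 and Nqo1. Any drop in α-synuclein should need both drugs and disappear in Nrf2 knockouts.

Next come fibril-seeded neurons, where I'd expect about half the aggregate staining. Phospho-Ser129 and Triton-insoluble protein should decline, with soluble monomer and synaptic protein preserved.

If Jun climbs and burden stays flat, I'll switch activators or direct dCas9-VP64 and MS2-p65 to the Nrf2 promoter with three MS2-tagged guides, allowing about four days and retaining the knockout control.

An Nrf2-dependent reduction would justify proposing animal validation. It would still only show lower burden in short-term culture, leaving degradation rates and dopaminergic neurons untested.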